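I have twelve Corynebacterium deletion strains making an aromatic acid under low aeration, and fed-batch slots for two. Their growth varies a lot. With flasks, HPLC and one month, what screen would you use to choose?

I'd run a two-stage flask screen that separates growth from production, so that you compare producers at equal biomass.

1. In week one, grow all twelve and the parent in your production medium. Record growth rates, and check HPLC recovery of product spiked into spent medium. Keep the poor growers in, since one may be your best producer.

2. In week two, grow them aerobically, harvest at the same growth stage and resuspend to an OD of 10 to 15 in 40 g/L glucose medium with 0.2 M MOPS. Use triplicates under identical low aeration, for example 50 mL in unbaffled 100 mL flasks at 120 rpm. Measure product, glucose, by-product acids, OD and pH at 0, 6, 24 and 48 hours.

3. In week three, take the best four through growth and production in one flask, with glucose pulses and two fill volumes, since reactor oxygen transfer will differ. Add a flask spiked with your target titre to test tolerance.

4. Use week four to repeat the finalists from fresh colonies and confirm their deletions.

Rank on yield per glucose and production rate per biomass, using intervals before sugar runs out or pH falls. Check absolute titre too, since low biomass inflates the ratio. Give one slot to the best yielder that grows acceptably and the other to the strain with the best volumetric productivity in week three. Before rejecting a slow Δldh strain, compare it with and without 5 g/L filter-sterilised urea, which can restore its growth under low oxygen, possibly by supplying nitrogen or CO2. Flasks won't reproduce ammonia pH control, so if it is a finalist, include urea in both fed-batches and watch for an early pH rise. If production turns out to require growth, use the pulsed format for all twelve instead.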